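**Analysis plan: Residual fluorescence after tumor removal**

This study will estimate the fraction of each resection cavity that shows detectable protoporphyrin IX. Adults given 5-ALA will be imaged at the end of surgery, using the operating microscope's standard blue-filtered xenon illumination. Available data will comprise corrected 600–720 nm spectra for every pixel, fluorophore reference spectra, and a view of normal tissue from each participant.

Pixelwise regression will include nonnegative protoporphyrin and photoproduct components and a baseline, b₀ + b₁(λ − 660)/60, whose coefficients may be positive or negative. We will not impose the conventional decline, because stray lamp light reflected by tissue can overwhelm autofluorescence and reverse the slope, potentially concealing weak signals. Normal-tissue residuals will test whether the line is adequate.

A pixel will count toward the fraction when its protoporphyrin coefficient exceeds the 99.99% confidence half-width from its own fit. No common concentration threshold will apply, since detectability varies greatly with local blood content.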